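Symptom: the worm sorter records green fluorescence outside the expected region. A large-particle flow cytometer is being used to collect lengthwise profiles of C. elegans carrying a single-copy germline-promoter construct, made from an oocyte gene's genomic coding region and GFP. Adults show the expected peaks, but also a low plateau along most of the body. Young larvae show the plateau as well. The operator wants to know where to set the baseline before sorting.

Likely causes: The plateau may be gut granule autofluorescence, intestinal GFP, or both. A germline promoter does not exclude the gut, because retained native introns may carry enhancers. GATA-factor sites are a suspected cause, although their role is unproven. Zeroing the plateau could erase real expression.

Action: Run age-matched untagged worms at identical settings. Subtract their mean intensity over the same body region and compare the remainder with their variation. Confirm its location by whole-animal microscopy with a long exposure. An intestinal excess specific to the GFP channel in independent insertions is probably real. If there is no excess, use the untagged baseline and proceed.

Scan both intron strands for GATA sites, remembering that chance gives about 2Lp hits for total intron length L and per-position match probability p. If the source matters, check for gut transgene RNA, then compare synthetic introns at the same locus. If signal persists, investigate the promoter, untranslated regions and insertion site. For germline-only work, consider a cDNA version with synthetic introns and verify it again.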